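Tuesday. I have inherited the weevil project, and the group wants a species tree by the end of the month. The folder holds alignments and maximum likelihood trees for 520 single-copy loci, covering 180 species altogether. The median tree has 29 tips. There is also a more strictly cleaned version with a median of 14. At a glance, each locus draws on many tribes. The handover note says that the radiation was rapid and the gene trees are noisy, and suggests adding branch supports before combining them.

The tip counts matter more than anything in that note. I get 1 − 29/180, or 84% missing, and 92% after cleaning. I would normally answer noisy trees with hybrid weighted ASTRAL, but its edge over ASTRAL-III belongs to random gaps of about 20–60%. By 80% it may be the worse option, and noise alone does not rescue it.

First I will compute that fraction locus by locus and draw an occupancy grid sorted by tribe. If the loci actually sit within clades, I should be thinking about support-weighted ASTRID, though I would be far beyond the moderate missingness where it is known to hold up.

Assuming the grid looks scattered, both versions go through Asteroid, unweighted ASTER and ASTRAL-III. Of those, I expect Asteroid to come closest. I will skip adding supports, which could impose arbitrary resolutions on polytomies of identical sequences. ASTRAL-III does not read them and needs no branches collapsed, so the trees go in as they are.

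The cleaned set worries me most. ASTRAL-III can match ASTER in the mid-eighties and then deteriorate badly over 90%, so good behavior before cleaning guarantees nothing. I will run Asteroid first and add its splits to ASTRAL-III's search space.

ASTRID is cheap enough to include, with imputation switched on. I will not let it settle disputes, since it is erratic at this sparsity and is not statistically consistent under random deletion. Any clade that changes between methods gets flagged in my report.

How sure am I? The reversal has little evidence behind it, and I cannot assume Asteroid beats the weighted programs. If an important node hangs on the choice, I will simulate loci along a plausible weevil phylogeny, mask them with our grid, rebuild trees and supports, and compare Robinson–Foulds errors replicate by replicate.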